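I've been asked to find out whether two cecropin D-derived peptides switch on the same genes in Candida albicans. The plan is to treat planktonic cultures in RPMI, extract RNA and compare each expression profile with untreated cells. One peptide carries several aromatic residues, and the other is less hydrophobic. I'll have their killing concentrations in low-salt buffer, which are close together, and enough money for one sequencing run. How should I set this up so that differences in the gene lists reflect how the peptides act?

The gene lists will depend heavily on dose. If one culture is permeabilised and the other barely touched, I'll see large differences and could mistake them for different mechanisms. I need comparable, partial stress before I extract anything.

Similar buffer potencies won't give me that. In dilute RPMI cultures, the tryptophan-rich member of this pair inhibits by 90% at its buffer killing concentration, while the less hydrophobic one needs roughly 30 times its own. Scaling both up for salt would overdose the first. Salt sensitivity may be behind the gap, or other medium components may be, but I can choose doses without settling that.

I also mustn't add extra just because RNA work calls for more cells and a short treatment. At 10^6 cells/ml in RPMI, both peptides permeabilise cells within 90 minutes at the concentrations that inhibit dilute cultures by 90%.

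So this is my order of work.

1. I'll settle the density and harvest time for the RNA samples, and run the pilot under exactly those conditions, in RPMI with my strain.
2. I'll dilute each peptide twofold over 0.4–100 μM, checking that the series passes below its buffer value as well as above. Untreated cultures go alongside.
3. I'll read XTT reduction, find each peptide's IC90, and take the lower doses forward first.
4. I'll stain with Sytox Orange and keep doses that partly reduce activity while most membranes stay intact. If one step does nothing and the next permeabilises, I'll test between them.
5. I'll count colonies at those doses, because I want to describe the response of surviving cells and the dye can't guarantee that.

If the density or harvest time changes later, I'll repeat the pilot. The sequencing run will go to cultures showing similar partial effects with mostly intact membranes, however far apart the two concentrations are and even if one sits below its buffer killing value.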